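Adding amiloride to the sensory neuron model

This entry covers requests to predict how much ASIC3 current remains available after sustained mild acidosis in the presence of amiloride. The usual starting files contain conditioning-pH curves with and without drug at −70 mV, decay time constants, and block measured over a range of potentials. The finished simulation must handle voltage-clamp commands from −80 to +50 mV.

1. Give block, decay and steady-state desensitization separate voltage terms. Amiloride's midpoint shift almost disappears at positive potentials, where block weakens, while its slowing of decay remains. A constant shift can exaggerate modulation there about fivefold.

2. Collect control and drug curves at −70 and +50 mV concurrently, matching calcium and internal solution, because shifts vary between batches and shrink in high calcium. Apply pH 8, 20 seconds of conditioning, then pH 6. Include drug only during conditioning, and confirm equilibration with longer exposures.

3. Sample every 0.05–0.1 units near the control midpoint to resolve small shifts. Retain acidic points to catch large ones.

4. Fit availability as 1/[1 + 10^(n(pH50 − pH))]. Leave n adjustable, because amiloride makes the curve shallower.

5. Record intermediate voltages before interpolating, because the shape between the endpoints is not established.

6. Do not use E79A or E423A to justify a voltage-independent shift. These extracellular mutations alter drug-free desensitization, so their insensitivity does not locate binding.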